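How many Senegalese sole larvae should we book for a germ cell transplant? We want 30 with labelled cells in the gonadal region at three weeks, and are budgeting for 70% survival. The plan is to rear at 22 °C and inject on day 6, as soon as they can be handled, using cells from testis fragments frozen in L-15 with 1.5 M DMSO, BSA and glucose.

Best answer: Freezing damage is the obvious concern, but fragments in that medium give about 90% membrane integrity, so I would leave that alone.

Your calculation needs a success rate, and you have tied that rate to the first date on which the job is possible. A developing host can be big enough to inject before it is best able to take a graft. For sole the reason may be that the gonad admits cells during only a short interval, although that is unproven.

At day 6, expect about one positive in ten at best. You would need upwards of 400 larvae, and would spend donor cells on every one. Waiting brings no evident survival penalty either, as the youngest larvae lose about a fifth of their number in the following week even without injection.

Move the session to the start of metamorphosis, about day 10 at your temperature, when incorporation is roughly 27%. Check the batch daily beforehand and pick larvae near 5.2 mm that have not fully settled. Then the number to inject is 30 / (0.70 × 0.27), or about 160. Book 200 for a margin, plus uninjected siblings as controls.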